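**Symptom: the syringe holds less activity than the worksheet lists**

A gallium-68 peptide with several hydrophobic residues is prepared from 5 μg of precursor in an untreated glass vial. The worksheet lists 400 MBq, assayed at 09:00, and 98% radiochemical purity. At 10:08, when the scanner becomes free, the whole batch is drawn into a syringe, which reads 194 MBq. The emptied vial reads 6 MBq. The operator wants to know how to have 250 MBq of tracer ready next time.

**Diagnosis.** Correct for decay first. Gallium-68 has a half-life of 68 minutes, so 400 MBq at 09:00 becomes 200 MBq at 10:08. The syringe and vial together account for all of it.

**What can be excluded.** Microgram quantities of peptides with hydrophobic residues sometimes remain largely on untreated glass, even when the complex is hydrophilic and its purity is excellent. The sign is an emptied vial that still holds much of the activity, and the remedy is silanized glass with modest carrier peptide. This vial holds only 3%. Recovery is 194 divided by 200, or 97%, so there is no reason to change the container or the precursor mass.

**Action.** Schedule the synthesis closer to the scan. Calculate usable activity as starting activity × recovery × purity × decay factor, where the decay factor is 0.5 raised to the power of elapsed minutes divided by 68. With a 30-minute wait, 400 × 0.97 × 0.98 × 0.74 gives about 280 MBq. Keep the delay under about 40 minutes to meet the target, and assay the syringe before use.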